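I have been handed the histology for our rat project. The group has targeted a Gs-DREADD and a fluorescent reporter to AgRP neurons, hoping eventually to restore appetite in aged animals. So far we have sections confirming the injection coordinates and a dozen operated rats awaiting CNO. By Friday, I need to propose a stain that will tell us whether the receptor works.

Most people would reach for c-fos, and so did I, since Gs activates CREB and CREB regulates Fos. But that last step can fail to follow. In mouse AgRP neurons, Gs can raise phosphorylated CREB (pCREB) and sustain eating for days without detectable c-fos induction, while Gq raises c-fos without detectably raising pCREB. A blank slide could make me condemn a good receptor.

That evidence is slim, and Gs does induce c-fos in some other cells, so I will pilot both stains in our rats, with pCREB provisionally primary.

I will start with 1 mg/kg intraperitoneal CNO and perfuse at two hours, early in the light phase. Food stays available because fasting can raise pCREB. I need receptor rats given saline and reporter-only rats given CNO, plus fasted and Gq-activated tissue to check the two stains.

Each rat's score will be the percentage of reporter cells containing pCREB. The pilot difference, Δ, and between-rat standard deviation, σ, then give me about 16(σ/Δ)² + 1 rats per group for 80% power at two-sided α = 0.05.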